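"Cleaved protein" is the quick label for vesicles that bind an antibody against every form of a protein but ignore one specific to its precursor. The label is unsafe, since cells with no detectable cleavage show the same mismatch. The precursor's distinguishing segment may simply be folded away or covered.

Flow cytometry offers a companion trap. The receptor Siglec-1 holds on to sugars on its own cell, which hinders one antibody much more than another. Strip the sugars, and the first antibody's signal climbs as if more receptor had been made. In each case, two antibodies can disagree through access alone.

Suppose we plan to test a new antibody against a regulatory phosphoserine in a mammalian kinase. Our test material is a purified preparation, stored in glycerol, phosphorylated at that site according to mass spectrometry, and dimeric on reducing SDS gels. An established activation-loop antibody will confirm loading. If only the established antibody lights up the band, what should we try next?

Two probes are being aimed at different places on an intact complex, and nothing guarantees that both places are open. The activation-loop antibody could be like the one indifferent to sugars, while the new one is shut out by the adjoining subunit. We might discard a perfectly good reagent.

Kinase dimers that resist SDS can display an activation-loop phosphate on a blot while concealing a regulatory one, though how often is unknown. Since the obstruction here would be the assembly itself, the next move is to split it. Hold aliquots in reducing 2× SDS loading buffer for increasing times, with 5 to 60 minutes at 95°C as a first guess. Use a total-kinase antibody to find the earliest point at which nearly all the dimer has become monomer, because a vanishing dimer alone could mean lost protein. Then judge the new antibody on those monomers, with intact dimer in the next lane.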